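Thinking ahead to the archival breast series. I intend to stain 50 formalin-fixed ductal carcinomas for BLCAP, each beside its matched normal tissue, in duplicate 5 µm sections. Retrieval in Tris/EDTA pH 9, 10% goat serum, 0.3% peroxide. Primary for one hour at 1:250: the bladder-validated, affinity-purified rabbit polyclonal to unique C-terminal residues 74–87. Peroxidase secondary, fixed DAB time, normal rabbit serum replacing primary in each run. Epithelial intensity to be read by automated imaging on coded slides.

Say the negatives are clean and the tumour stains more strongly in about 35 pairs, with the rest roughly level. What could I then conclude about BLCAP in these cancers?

I could conclude that BLCAP protein, as measured by immunostaining, is higher in the carcinoma than in matched normal epithelium in about 70% of these cases, with no sign of loss in the rest. With 50 pairs, the 95% interval on that proportion is roughly 55–82%, and 35 increases against essentially no decreases is far beyond chance.

The design supports that reading. Pairing takes care of differences between patients and much of the variation in block age and processing. Scoring epithelium keeps the fat and stroma of normal breast from diluting its signal, while fixed DAB time and coded, automated reading leave little room for bias. Clean negatives exclude appreciable background from endogenous peroxidase or the detection reagents.

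Could an antibody validated in bladder be seeing something else in breast? The serum control wouldn't reveal that. However, the other protein would have to mimic a sequence unique to BLCAP, have gone unnoticed in bladder, and rise in most breast tumours enough to dominate the signal. For an affinity-purified antibody against a 14-residue peptide, that is an unlikely combination, and nothing here points to it.

I would therefore report increased BLCAP expression in most of these ductal carcinomas, giving the paired intensity differences and a Wilcoxon signed-rank test, with duplicates averaged so that n is 50. Whether the increase affects tumour behaviour or prognosis is a separate question.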